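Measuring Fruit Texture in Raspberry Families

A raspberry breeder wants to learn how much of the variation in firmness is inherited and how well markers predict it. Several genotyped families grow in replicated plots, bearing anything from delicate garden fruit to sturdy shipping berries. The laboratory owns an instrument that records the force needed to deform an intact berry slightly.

An objective reading is not necessarily an informative phenotype. Whole-fruit compression may mix skin strength and flesh texture with size and water status. In strawberry, separate hand ratings of the two tissues can expose inherited differences that compression largely misses. Support for this is slim, and it must be verified afresh in raspberry.

Calibrate the assessors as a group on two nine-point scales, rubbing for skin strength and lightly squeezing for flesh firmness. Rate ripe fruit on harvest day, after taking the instrument reading. Analyze each trait with genotype as a fixed effect and harvest date and assessor as random effects.

Then judge the measurements in two ways. Calculate heritability as Vg/(Vg + Ve/r), where Vg and Ve are the genotypic and residual variances and r is the number of replicates. Next, correlate genomic predictions with withheld genotype means across roughly 100 random 80:20 partitions. Both ratings remain the main traits unless the instrument equals them on both tests. Destructive penetrometers are a separate case and deserve testing if fruit can be spared.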